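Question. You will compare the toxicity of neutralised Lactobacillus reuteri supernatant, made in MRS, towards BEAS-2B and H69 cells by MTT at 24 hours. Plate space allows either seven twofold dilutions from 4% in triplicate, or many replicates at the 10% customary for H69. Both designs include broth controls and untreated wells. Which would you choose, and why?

Model answer. The second design carries an exposure from one cell type to another. If the new cells are less tolerant, general injury overwhelms the effect being sought. Similarly, the customary three-week wait after delivering a calcium indicator gene can outlast mouse cerebellar interneurons, which die sooner for unknown reasons.

Here the borrowed 10% would injure BEAS-2B through the broth alone, exaggerating bacterial toxicity. MRS can halve their signal at roughly 3%, a tenth of what H69 requires. Neither replication nor division by a ruined control repairs that.

I would choose the dilutions, which reach 0.0625%. I would find the highest concentration at which pH-matched broth leaves both lines about 90% viable, and compare supernatant-to-broth ratios only at or below it.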